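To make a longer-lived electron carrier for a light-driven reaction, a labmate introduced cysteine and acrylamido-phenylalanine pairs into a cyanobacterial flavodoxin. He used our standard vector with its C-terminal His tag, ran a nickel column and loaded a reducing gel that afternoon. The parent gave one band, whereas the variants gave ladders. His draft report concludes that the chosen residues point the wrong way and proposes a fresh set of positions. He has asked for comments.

The ladders do not yet justify moving anything. Proteins bearing this electrophile can form dimers and oligomers when His-tagged and purified on nickel, even if the residues are well placed. He should retest the same positions without the tag.

1. Place a TAA stop immediately before the tag and express again. Protease cleavage is no substitute, because chains may already be joined by then.
2. Lyse in a low-salt buffer suited to the protein. Flavodoxin is strongly acidic, so anion exchange is the natural choice. A mildly acidic pH should slow thiol reactions, provided it stays well above the isoelectric point and the flavin remains bound.
3. Load the cleared lysate and elute with a rising salt gradient. Inspect the fractions for amber-truncated protein, since the tag no longer selects full-length chains.
4. Pool and concentrate the good fractions, then leave them overnight near pH 8.5 to help open staples close.
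5. Exchange into 50 mM potassium phosphate, pH 7.0.
6. Run SDS-PAGE against the parent and quantify the faster, parent-like and dimeric bands. Some dimer may persist, and Superdex 75 can remove it afterward.
7. Treat a sample with iodoacetamide and measure its mass. Acrylamide stapling changes no mass, but each accessible free cysteine gains 57 Da. Use the parent to account for native cysteines.
8. Measure melting temperature, flavin retention and electron transfer, because a closed staple can still leave a worse protein.

If closure stays partial, he should try chloroacetamido-phenylalanine at the same position, looking for a 36 Da loss, before redesigning.

The report should not claim a mechanism. Attack by tag histidines and crowding on the resin are both only possibilities, and the evidence for the effect is limited to myoglobin. If untagged flavodoxin proves awkward to purify, he can take one variant through both routes, with the same overnight incubation, to see whether the effort pays.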